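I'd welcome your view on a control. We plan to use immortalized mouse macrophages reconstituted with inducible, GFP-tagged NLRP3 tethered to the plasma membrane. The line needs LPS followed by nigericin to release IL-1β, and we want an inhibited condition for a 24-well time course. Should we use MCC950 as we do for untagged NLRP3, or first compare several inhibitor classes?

A localization tag gives reason to think about this, because crowding a protein can undermine drugs that keep it in its resting state. NLRP3 fusions that cluster and fire by themselves can resist MCC950, probably because their NACHT domain is loosened. They still use that domain, and other inhibitors still suppress them.

That resistance, though, goes with clustering strong enough to replace the trigger. Your line still requires nigericin, and membrane-tethered constructs that need a trigger remain MCC950-sensitive in these cells. Go ahead with MCC950 at your usual dose, added before stimulation, and compare each time point with vehicle-treated cells of the same line.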